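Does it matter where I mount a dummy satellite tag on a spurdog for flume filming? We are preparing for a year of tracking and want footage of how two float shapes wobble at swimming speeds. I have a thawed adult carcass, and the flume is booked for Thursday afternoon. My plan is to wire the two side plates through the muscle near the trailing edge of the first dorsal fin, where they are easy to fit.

Your wires only have to hold for one afternoon. The trouble with that site develops in living sharks over months, as wires migrate through the thin muscle until the tag is shed, often a little after the half-year mark. When you tag live animals for a year, run the front wire through the cartilage where the first dorsal spine starts. A few hours on a carcass leaves no time for such migration, so use the muscle as you planned, make sure the float clears the fin, and start filming.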